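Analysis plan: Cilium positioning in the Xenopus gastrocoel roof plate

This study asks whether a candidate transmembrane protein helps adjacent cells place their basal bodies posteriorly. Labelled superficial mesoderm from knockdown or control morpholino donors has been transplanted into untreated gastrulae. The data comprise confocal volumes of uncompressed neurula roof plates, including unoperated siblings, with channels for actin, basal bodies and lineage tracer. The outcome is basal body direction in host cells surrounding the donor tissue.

Eligibility will be fixed before polarity is viewed. An assessor blind to treatment will examine three-dimensional actin reconstructions for protrusion, radial rosettes, or smooth boundaries lined with elongated cells. Unoperated siblings will define normal height and elongation. Only flush transplants with none of these features will enter the primary comparison.

This restriction is needed because poorly integrated grafts in Clytia can redirect distant host cells without a knockdown. Including every surviving transplant could therefore credit the protein with an effect of healing. That evidence is slight and comes from another species, so flagged controls will be examined for the same behaviour. Flagged specimens will be analysed separately and their frequency reported for both arms.

Direction will be calculated as atan2(Δy, Δx) from apical centroid to basal body, with near-central basal bodies counted separately. Circular means and spreads will be compared within, anterior to, beside and posterior to transplants, using embryos as replicates. Axial position will be recorded because a nearby orienting signal might mask effects. Positive findings will require confirmation in flat mosaics produced by targeted injection.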